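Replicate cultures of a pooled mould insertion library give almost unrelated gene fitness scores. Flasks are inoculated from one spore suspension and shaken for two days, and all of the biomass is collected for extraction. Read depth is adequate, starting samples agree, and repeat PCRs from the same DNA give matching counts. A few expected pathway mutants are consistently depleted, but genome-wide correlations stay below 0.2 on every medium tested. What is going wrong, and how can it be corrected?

The likeliest cause is the liquid culture format. Hyphae grow, clump and fuse without separating into cells that remix, so lucky clones probably dominate each flask, swamping all but the strongest fitness effects. Check whether different barcodes dominate each flask.

1. Grow the pool on agar, then harvest and mix the new spores for extraction. This can improve agreement considerably, provided your mould has uninucleate spores. Scores will also reflect sporulation, so use a matched control medium to filter out general sporulation defects.
2. If barcodes vanish at random, check germination and inoculate 500 to 1,000 viable spores per mutant.
3. If separate extractions from one culture disagree, freeze-dry and grind the whole harvest before subsampling.

The gain may vary between species, so pilot plates in triplicate, checking correlations as well as known mutants. If you need submerged growth, try baffled flasks with about 0.05% Tween 80 or 0.1 to 0.2% agar, and harvest earlier. If your condition prevents sporulation, grow dense lawns on cellophane over agar, or use smaller pools with more replicates. Deeper sequencing won't help.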